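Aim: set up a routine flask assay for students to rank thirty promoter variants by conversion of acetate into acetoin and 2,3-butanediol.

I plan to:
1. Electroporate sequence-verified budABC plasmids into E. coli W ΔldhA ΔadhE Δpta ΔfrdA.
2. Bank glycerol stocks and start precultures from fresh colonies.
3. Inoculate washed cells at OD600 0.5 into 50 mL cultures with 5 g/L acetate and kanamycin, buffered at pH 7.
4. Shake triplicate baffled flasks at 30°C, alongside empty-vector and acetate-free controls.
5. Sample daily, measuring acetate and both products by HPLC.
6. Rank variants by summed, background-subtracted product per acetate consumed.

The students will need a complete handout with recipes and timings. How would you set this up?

We can start with the carbon budget. Acetate at 5 g/L is about 83 mM. Each product molecule needs two pyruvates, or roughly four acetates through the glyoxylate cycle, giving a ceiling near 1.8 g/L. Growth and maintenance will take most of that carbon, leaving perhaps a few tenths of a gram per litre at best.

Does deleting pta prevent uptake? Acetyl-CoA synthetase remains, so it should not, although activation costs two ATP equivalents. Toxicity should be tolerable because only about 0.5 mM is undissociated at pH 7. Aeration shifts the balance between acetoin and butanediol, but summing them handles that.

The tighter limit is pyruvate supply. Acetolactate synthase needs roughly millimolar pyruvate to run quickly, whereas cells living on acetate make it slowly from four-carbon intermediates also needed for growth. The plan names no supplement. On acetate alone, even strong promoters could give barely detectable product, leaving students to rank noise. Aspartate would replenish those intermediates. At 10 mM it could itself supply up to 5 mM product, so each variant's acetate-free control must contain it too, and the score represents acetate-dependent production.

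I would keep the design with one addition, aspartate, piloted with a strong and a weak promoter before printing the handout. I am fairly sure unsupplemented medium risks failure, but less sure of the best dose. Per litre, use 6.9 g anhydrous sodium acetate, 1.33 g aspartic acid, standard M9 salts, 100 mM MOPS, 2 mM magnesium sulfate, 0.1 mM calcium chloride, trace elements and 50 mg kanamycin, adjusted to pH 7. Streak stocks on day one and start overnight LB-kanamycin precultures on day two. On day three, wash, inoculate 50 mL in 250 mL baffled flasks, and shake at 30°C and 200 rpm. Filter 1 mL samples immediately and daily for four days, then rank as planned.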